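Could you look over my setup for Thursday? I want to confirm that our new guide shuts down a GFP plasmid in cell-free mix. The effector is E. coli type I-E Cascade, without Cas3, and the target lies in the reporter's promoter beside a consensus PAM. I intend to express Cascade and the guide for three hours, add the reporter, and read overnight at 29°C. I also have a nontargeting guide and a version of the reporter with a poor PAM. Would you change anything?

A hasty verdict would scrap your three-hour incubation and probably cost you some repression. The worry about a head start belongs to RNA-targeting type III-A Csm complexes, whose repression can vanish after pre-expression. For those, I would add all plasmids together and aim early in the transcript.

Your effector is type I-E Cascade, which blocks transcription by sitting on DNA and benefits from time to assemble. Keep both your schedule and your promoter target.

Incubate the targeting and nontargeting reactions for the same three hours, then add equal amounts of reporter and read for 16 hours. Set up a matching pair for the poor-PAM reporter, and leave some wells with only mix. Subtract that background from every endpoint, and divide each targeting value by the nontargeting value for the same reporter. Collect three independent experiments and apply Welch's t-test.

A good guide should give strong repression with the consensus PAM. The poor-PAM reporter may dim modestly too, since pre-expression can bring out weak recognition, so report the two ratios side by side.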